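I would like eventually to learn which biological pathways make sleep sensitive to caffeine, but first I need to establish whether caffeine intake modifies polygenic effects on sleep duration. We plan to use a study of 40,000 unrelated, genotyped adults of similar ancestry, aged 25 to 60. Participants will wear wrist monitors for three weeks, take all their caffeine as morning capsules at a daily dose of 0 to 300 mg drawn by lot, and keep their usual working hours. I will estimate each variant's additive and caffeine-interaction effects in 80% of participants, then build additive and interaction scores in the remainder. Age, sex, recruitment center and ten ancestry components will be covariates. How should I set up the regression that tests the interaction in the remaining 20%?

What is the natural starting model? I would regress mean sleep duration on dose, the additive score, the interaction score, the interaction score multiplied by dose, and the listed covariates.

Could that product reflect genes influencing intake, or poor sleepers choosing more caffeine? Not with dose drawn by lot, provided I analyze the assigned dose. Morning capsules also remove self-selected timing. Could overfitting create it? Not when the weights come from separate, unrelated participants.

Do I need every covariate multiplied by dose? Those terms would matter if the score stood in for ancestry or center differences in caffeine response. With similar ancestry and adjusted training, I consider that a small risk.

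Is the test sample large enough? It contains 0.2 × 40,000 = 8,000 people, giving a standard error for a partial correlation of about 1/√8,000 = 0.011. For 80% power at the 5% level, I need roughly 2.8 × 0.011 = 0.03. That is small, but I cannot tell whether noisy interaction weights will reach it, so a null result would not establish absence.

What does randomization leave open? Caffeine could change the spread of sleep duration, making ordinary standard errors unreliable. It could also amplify existing genetic effects uniformly. Would that be a false positive? No, it would still modify polygenic effects measured in minutes, which is the present question, although it would not identify a caffeine-specific pathway.

So what would I fit? I would keep the starting model, with dose centered and both scores standardized: sleep = intercept + covariates + dose + additive score + interaction score + interaction score × dose. I would test the last coefficient two-sided, using heteroskedasticity-robust standard errors and fixing all score tuning within the training 80%. I expect a small positive coefficient if the learned interactions replicate. I am confident in the test's validity, and much less sure of its power.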